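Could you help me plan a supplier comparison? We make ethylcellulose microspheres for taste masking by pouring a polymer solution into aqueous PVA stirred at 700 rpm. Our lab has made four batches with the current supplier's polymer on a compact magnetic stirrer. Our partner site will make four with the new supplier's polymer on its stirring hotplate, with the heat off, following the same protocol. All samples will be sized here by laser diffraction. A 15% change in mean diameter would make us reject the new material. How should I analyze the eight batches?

Change the allocation before your partner starts, so that both polymers are run on the same stirrer. As planned, supplier and stirrer change together. Two stirrer models at the same setting can give mean diameters about a third apart, which is twice your rejection limit. You could reject a good polymer or accept one whose effect the hardware has canceled.

1. If possible, have the new polymer shipped to you and make every batch on your stirrer. Droplet size depends on the agitation delivered, which a setting of 700 rpm does not measure.

2. Fix the vessel, liquid volume, stir bar and pouring procedure. Bar length can affect both size and uniformity.

3. Establish the current polymer as your reference, with at least three independent batches. Repeat it whenever hardware changes, and check particle shape under a microscope.

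4. If both sites must take part, exchange polymers and have each site make three batches of each in random order.

5. Take one mean diameter per batch and fit log(mean diameter) = supplier + stirrer + supplier × stirrer. Repeated diffraction readings of one batch count as one replicate. The stirrer term will also absorb other differences between sites.

6. Within each stirrer, subtract the current polymer's average natural log diameter from the new polymer's. Exponentiate this difference and its confidence limits, and compare them with your acceptable range of 0.85 to 1.15. If the ratios differ between stirrers, report both.

7. If the partner's batches already exist, make the new polymer on your stirrer before deciding. Until then, report the sizes and state that supplier and equipment both changed.

Keep these steps even if each site's batches agree closely, since they all share that site's bias. A calculation that the motors could hardly differ enough in speed is no substitute either, because coupling and plate design may also matter. Evidence on the size of stirrer effects is thin and offers no correction factor, so let your reference batches show what your own pair does.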